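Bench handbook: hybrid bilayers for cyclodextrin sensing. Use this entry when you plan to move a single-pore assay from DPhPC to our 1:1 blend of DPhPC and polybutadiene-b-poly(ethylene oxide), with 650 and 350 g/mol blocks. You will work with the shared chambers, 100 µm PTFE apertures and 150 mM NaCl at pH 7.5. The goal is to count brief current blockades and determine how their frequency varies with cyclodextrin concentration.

The copolymer changes which aperture oil you can use. This blend leaks with hexadecane/silicone oil, although pure DPhPC seals with it.

1. Choose a silicone-free film and chamber, as a precaution against carryover.
2. Apply one drop of 4% v/v hexadecane in pentane, without silicone oil, because this lets the hybrid seal.
3. Allow about two minutes for evaporation, then form the bilayer.
4. Check capacitance, since oil plugs mimic good seals, and add pores once you have a bilayer leaking less than about 0.1 nS.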